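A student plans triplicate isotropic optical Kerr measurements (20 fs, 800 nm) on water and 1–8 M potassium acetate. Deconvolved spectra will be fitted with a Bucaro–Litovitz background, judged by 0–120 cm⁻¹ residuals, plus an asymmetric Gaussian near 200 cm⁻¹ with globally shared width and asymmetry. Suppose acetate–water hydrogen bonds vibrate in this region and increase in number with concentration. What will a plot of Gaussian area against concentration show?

Let's start with what the background assumes. The Bucaro–Litovitz form was developed for collision-induced scattering in simple liquids, where brief encounters give a smooth spectrum with an exponential tail. Concentrated acetate is a hydrogen-bonded network, so we should treat the function as empirical. Still, we only need it to describe a smooth, decaying background, and isotropic detection helps by removing reorientation and most of water's largely depolarized band near 175 cm⁻¹.

Could equally good backgrounds give us different Gaussian areas? Yes, because we judge the fit below 120 cm⁻¹ and extrapolate beneath the band. But if we take a rough decay constant of 30–40 cm⁻¹ and a prefactor linear in frequency, the background at 200 cm⁻¹ is only about 2–10% of its peak, and the uncertainty is a fraction of that. Sharing width and asymmetry further limits how much background the Gaussian can absorb. This could matter for water and 1 M, but to erase the trend, the error would have to vary with concentration and rival the band's growth over an eightfold range. That is unlikely.

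We should also ask whether each added acetate contributes equally. At 8 M we have only roughly four waters per acetate, so shared hydration shells and ion pairing may reduce the increment. That would bend the curve without being likely to reverse it.

So, with spectra on a common intensity scale, we expect the Gaussian area to rise with concentration, from little or nothing in water, roughly linearly at first and possibly less steeply towards 8 M.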